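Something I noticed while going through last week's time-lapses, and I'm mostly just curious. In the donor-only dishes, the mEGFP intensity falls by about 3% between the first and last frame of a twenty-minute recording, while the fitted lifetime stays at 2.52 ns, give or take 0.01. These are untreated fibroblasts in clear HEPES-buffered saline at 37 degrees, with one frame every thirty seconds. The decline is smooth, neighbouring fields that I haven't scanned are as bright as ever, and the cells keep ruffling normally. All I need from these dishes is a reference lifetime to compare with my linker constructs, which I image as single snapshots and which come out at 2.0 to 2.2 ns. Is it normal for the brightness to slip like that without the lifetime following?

Yes, that's normal, and it looks like mild photobleaching, especially as the unscanned fields stay bright. A bleached mEGFP molecule simply stops contributing photons, while the survivors decay exactly as before. Intensity depends on how many molecules are emitting, but lifetime doesn't.

Losing 3% over about forty frames is gentle, and 2.52 ns is a sensible mEGFP value at 37 degrees. Your 0.01 ns variation is tiny beside the 0.3 to 0.5 ns drop in the linker constructs, so go ahead and use it as your reference.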